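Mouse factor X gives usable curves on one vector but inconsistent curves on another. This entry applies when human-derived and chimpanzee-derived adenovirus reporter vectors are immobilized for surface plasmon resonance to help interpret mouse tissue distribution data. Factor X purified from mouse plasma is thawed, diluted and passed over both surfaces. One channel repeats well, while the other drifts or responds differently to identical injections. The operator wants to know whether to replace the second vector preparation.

Check the factor X before replacing the vector. Plasma preparations may hold enough active factor Xa to interfere with certain adenovirus types, so a well-behaved neighboring channel does not clear the stock. A clean gel does not clear it either, and size exclusion separates the two proteins poorly.

To correct this, bring the thawed factor X to 125 µM GGACK and leave it on ice for 30 minutes. GGACK covalently blocks the Xa active site while leaving the hexon-binding Gla domain available. Remove excess inhibitor by dialysis at 4°C against 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂, pH 7.4. Recheck the protein concentration and verify that a chromogenic Xa substrate is no longer cleaved. Rerun both vectors with treated mouse protein on new surfaces, because any proteolytic damage is permanent.

The evidence is a practical report, and capsid cleavage remains unproven. Running a mock-treated aliquot over separate fresh surfaces will test the diagnosis. If the trouble survives inhibition, look at aggregation and mass transport.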